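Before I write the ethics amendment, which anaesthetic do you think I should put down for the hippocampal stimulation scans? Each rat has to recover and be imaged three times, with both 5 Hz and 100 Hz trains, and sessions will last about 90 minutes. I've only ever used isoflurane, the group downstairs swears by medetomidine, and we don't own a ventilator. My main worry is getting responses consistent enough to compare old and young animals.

I'd put down medetomidine, with isoflurane for induction and setup. It suits repeated 90-minute sessions without a ventilator and generally preserves BOLD responses better. Its main drawback is that it does little to suppress afterdischarges, which either of your frequencies can provoke.

I'd agree ranges around these starting values with your vet:

1. Induce with 4% isoflurane and position the rat at 1.5 to 2%.
2. Give 0.05 mg/kg medetomidine subcutaneously, then infuse 0.1 mg/kg/h from about 15 minutes later. Halve both doses for dexmedetomidine.
3. Taper off isoflurane over 10 to 15 minutes, and start stimulating at a fixed time, around 40 minutes after the bolus.
4. Supply about 30% oxygen, maintain 37 °C, lubricate the eyes, and monitor breathing, saturation and pulse. Expect bradycardia and plenty of urine.
5. Reverse with 0.1 to 0.25 mg/kg atipamezole subcutaneously, provide warmth and fluids, and leave a week between sessions.

Include two alternatives now to save another amendment. Adding 0.3 to 0.5% isoflurane helps if rats stir late in the session, but use it in both age groups if you adopt it. Isoflurane alone, at about 1.2 to 1.5%, is the fallback if medetomidine is poorly tolerated, at the cost of weaker responses. Implantation still needs full anaesthesia and analgesia.

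Request two or three pilot rats per age, and ask the group downstairs to sit in. Record field potentials after both train types and choose currents below afterdischarge threshold, because occasional seizures can swamp an age effect. Run 5 Hz first, since 100 Hz can leave lasting potentiation.

Check each 100 Hz run for a prolonged first hippocampal response, which suggests an afterdischarge and tends to go with larger late responses. If only some sessions show it, report the counts and compare ages within each class as well as overall, using the stable late trains. If you can't stay below threshold, allow for a roughly even split in your animal numbers.

Older, fatter rats may be more deeply sedated at the same dose per kilogram, and their vessels may be less reactive. Interleave the ages across scanning days, and add evoked potential recordings and a brief 5% CO2 challenge to the amendment to help separate neural from vascular ageing.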